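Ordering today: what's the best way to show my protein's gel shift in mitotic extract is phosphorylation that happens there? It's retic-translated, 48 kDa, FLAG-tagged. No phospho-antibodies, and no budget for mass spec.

Order lambda protein phosphatase, which usually comes with its buffer and MnCl2, plus anti-FLAG beads, sodium orthovanadate and sodium fluoride if you lack them. A shift that appears in extract, collapses with phosphatase and survives when the phosphatase is inhibited is the standard evidence.

Incubate about 5 µL of translation in 45 µL of mitotic extract with cycloheximide until shifted, typically 30 to 60 minutes. Dilute tenfold in cold buffer containing 50 mM fluoride and 50 mM beta-glycerophosphate, and capture on beads for an hour at 4 °C. Wash three times, then twice in phosphatase buffer without inhibitors or EDTA. Split the beads three ways and treat for 30 minutes at 30 °C in 30 to 50 µL with 1 mM MnCl2.

Run these side by side:

- Untreated translation marks the starting mobility.
- Translation treated with phosphatase reveals any shift acquired in the reticulocyte lysate, which has its own kinases.
- Beads with buffer alone should retain the shift.
- Beads with 200 to 400 units of lambda should lose it.
- Beads with lambda, 10 mM vanadate and 50 mM fluoride should retain it, ruling out proteolysis.

The untreated translation and a short time course show that the shift arises in the extract. Add an interphase extract incubation if you want to call it mitotic. If the translation is already shifted enough to blur the comparison, pretreat it with alkaline phosphatase on agarose for 30 minutes at 37 °C, then remove the agarose on a desalting spin column so that no phosphatase enters the extract.

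At 48 kDa, your protein runs close to IgG heavy chain. That is harmless with 35S detection, but for a western, order HRP-conjugated anti-FLAG and elute with FLAG peptide, or 3xFLAG peptide for a triple tag.

If the shift is small, add Phos-tag acrylamide to the order and start at 25 µM in an 8% gel, soaking it in EDTA before transfer. If the collapse is incomplete, double the enzyme and time. Should you already use radioactivity, adding gamma-32P ATP to the extract with unlabeled translation, followed by FLAG capture alongside a no-template control, directly shows phosphate being added there.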